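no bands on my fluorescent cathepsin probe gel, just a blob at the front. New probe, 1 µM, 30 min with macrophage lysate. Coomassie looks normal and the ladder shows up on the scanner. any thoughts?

My first suspect is the labeling buffer. Cysteine cathepsins need acidic, reducing conditions, and ordinary neutral lysis buffer, especially with a protease inhibitor cocktail, can leave you no activity. The blob is probably unreacted probe, which suggests the scanner sees your dye.

Make fresh lysate in 50 mM sodium acetate, pH 5.5, with 5 mM fresh DTT and 0.1% Triton X-100 or 0.5% CHAPS. Leave out inhibitors, particularly E-64 and leupeptin. Label 30 to 50 µg protein with 0.1, 1 and 5 µM probe for an hour at 37 °C, including a sample pretreated for 30 minutes with 20 µM E-64. Expect bands around 20 to 35 kDa that disappear with E-64. Run the dye front off or trim it before scanning, because bright free probe can hide faint bands. That's worth trying on your existing gel too.

If your conditions were already right, check that the probe is meant to stay covalently attached. A reversible inhibitor or cleavable substrate gives exactly this result after SDS, as does an acyloxymethyl ketone with the dye on its leaving group. Comparing boiled and unboiled samples will reveal a heat-sensitive linkage. Otherwise, the warhead may have degraded, which LC-MS should show, or the dye may obstruct binding.

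The quickest way to separate these is to test the lysate with about 20 µM Z-FR-AMC, with and without probe preincubation. No activity in either means the lysate or buffer is at fault. Activity that the probe doesn't inhibit points to a degraded or poorly binding probe, so try fresh stock before changing the linker. Inhibition without bands suggests reversible binding or loss of the dye.

That substrate mainly reports cathepsins B and L, so use recombinant enzyme if you're targeting another one. If you can borrow an established probe such as BMV109, it makes both a good positive control and a fallback.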